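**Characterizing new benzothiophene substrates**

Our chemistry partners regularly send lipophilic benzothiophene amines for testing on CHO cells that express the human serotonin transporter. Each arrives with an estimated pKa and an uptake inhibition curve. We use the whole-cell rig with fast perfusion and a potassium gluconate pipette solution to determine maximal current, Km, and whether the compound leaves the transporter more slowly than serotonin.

1. Begin with the bath at pH 5.5 (10 mM MES) and the pipette at pH 7.2. At pH 7.4, these amines readily permeate cells, depressing maxima and prolonging washout.
2. Measure serotonin's Km. A value around 1.1 µM indicates that the transporter tolerates the acid.
3. Deliver five-second applications at −60 mV and fit I = Imax·C/(Km + C), normalizing to 10 µM serotonin to correct for each cell's expression.
4. For kinetics, jump from five to ten times Km into 100 µM cocaine at pH 5.5 in under 100 ms. Never skip this step, because even in acid, escaping amine can rebind and mimic slow release.
5. Compare single-exponential fits with serotonin's under identical conditions, since blocker may abolish the difference completely. Equal rates resolve neither off-rate. Only a persisting delay argues for slow release or a slow conformational transition.
6. Raise the substrate tenfold and repeat, because extra slowing suggests leftover permeation.
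7. Include plain buffer washes to check what the blocker changes. Findings elsewhere are mixed, and this procedure may not suit every series.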